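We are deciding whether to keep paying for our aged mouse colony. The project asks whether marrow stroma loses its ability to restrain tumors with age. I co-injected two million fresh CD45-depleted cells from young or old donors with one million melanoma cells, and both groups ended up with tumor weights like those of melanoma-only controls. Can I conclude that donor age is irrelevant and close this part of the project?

Keep the colony until you have retested with 100,000 stromal cells per million melanoma cells. Your young cells showed no suppression, so you could not have detected its loss with age. Extra stroma can erase the effect, which may be substantial at 1:10, small at 1:1, and missing at your 2:1. Results across laboratories are mixed, so first check those three ratios against melanoma alone using young donors. If one reproducibly suppresses growth, compare young and old stroma at that dose and base your decision on that comparison.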